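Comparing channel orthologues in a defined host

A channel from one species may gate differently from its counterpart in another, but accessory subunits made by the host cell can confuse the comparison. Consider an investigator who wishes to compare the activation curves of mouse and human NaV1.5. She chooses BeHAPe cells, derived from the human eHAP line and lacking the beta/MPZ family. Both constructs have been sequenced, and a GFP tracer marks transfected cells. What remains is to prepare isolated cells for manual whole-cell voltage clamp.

Every whole-cell record depends on a gigaohm seal, and a blebbed membrane may never form one. In BeHAPe cells, both fresh medium and shear promote blebs. The customary practice of triturating a pellet in new medium therefore supplies both triggers at once.

The chief remedies are conditioned medium and gentle dispersal. Grow the cells to confluence in IMDM with 10% serum and maintain them for a further week. Filter the medium at 0.22 µm and refrigerate it at 4°C.

One day after transfection, detach the cells with Versene, and use the conditioned medium for washing, resuspension and plating. Put the suspension straight through 10 µm nylon mesh. Its pores are roughly one cell across, so little pipetting is needed. Seed several plastic dishes thinly and record 12–16 hours later. Transfer dishes to bath solution singly, because good morphology lasts only about half an hour there.

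These precautions reduce blebbing without abolishing it, and they derive from one laboratory's qualitative experience. A trial session will show what yield to expect.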